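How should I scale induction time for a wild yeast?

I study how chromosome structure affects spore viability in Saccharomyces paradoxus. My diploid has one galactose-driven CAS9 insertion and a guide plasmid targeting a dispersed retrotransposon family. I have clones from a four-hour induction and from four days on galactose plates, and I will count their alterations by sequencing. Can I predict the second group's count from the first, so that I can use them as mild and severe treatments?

Multiplying by 24 for the extra time would probably overstate the count badly, and your "severe" group may be no more altered than your "mild" one. Start by assuming equal counts. For diploid S. cerevisiae, a reasonable expectation is three or so alterations per clone, leaving out aneuploidy, whether induction lasts hours or days. What changes is survival, which falls roughly a thousandfold.

Continuous cutting mostly spares lineages that have lost CAS9. That does not make them untreated controls. The damage itself probably removes the gene, so they escape with several changes already in place.

Remove the guide plasmid, check each clone for CAS9, and keep it whatever the answer. Sequence some from both groups, counting matched terminal losses and gains as single candidate rearrangements. Put the selected event that eliminated CAS9 in a separate tally. Then compare events per clone, which matters because the evidence is slim even in S. cerevisiae and may not transfer to your species.

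Group the clones for sporulation by their confirmed rearrangements, and make any new ones with the four-hour pulse followed by glucose.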